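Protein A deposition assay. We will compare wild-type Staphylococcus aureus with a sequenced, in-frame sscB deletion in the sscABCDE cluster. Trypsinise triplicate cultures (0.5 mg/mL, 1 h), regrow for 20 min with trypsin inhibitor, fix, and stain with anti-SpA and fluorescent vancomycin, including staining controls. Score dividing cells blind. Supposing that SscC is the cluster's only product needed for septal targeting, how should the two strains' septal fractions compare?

Trypsin removes existing surface protein A, and the short regrowth reveals where newly made protein appears. Fluorescent vancomycin marks the cross-wall and identifies dividing cells. Under the stated supposition, loss of SscB can alter septal targeting through this cluster only if the deletion also compromises SscC.

The main risk is therefore polarity, since sscB lies directly upstream of sscC. An insertion or frameshift could reduce downstream expression by interrupting transcription or translation. An in-frame deletion introduces neither a terminator nor a premature stop, so ribosomes still reach the normal end of sscB and any translational coupling should persist. The deletion could still remove an internal promoter or the sscC ribosome-binding site, but it would have to lower SscC enough to make it limiting. Such deletions normally retain the terminal codons, and nothing given suggests that a needed element is missing. The existing sequence allows the sscC start region to be checked directly.

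A second possibility is that the mutant regrows differently, so that protein A has spread further from the septum by fixation. This would require a substantial change in division or wall turnover within 20 minutes. No such defect is indicated, and scoring only dividing cells limits its influence.

The two strains should therefore have about the same septal fraction, with new protein A concentrated at the cross-wall or recent division site in both. An unexpected reduction would call for complementation with sscB and sscC separately before SscB was assigned any role.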